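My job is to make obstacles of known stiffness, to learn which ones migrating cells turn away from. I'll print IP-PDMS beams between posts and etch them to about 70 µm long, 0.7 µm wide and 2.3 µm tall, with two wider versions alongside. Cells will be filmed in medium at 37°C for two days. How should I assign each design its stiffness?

These objects are very thin and held at both ends, and I'll handle them in one environment but use them in another. A span that can't shorten can carry tension, which resists a sideways push and appears nowhere in its dimensions. If the surroundings alter that tension, the stiffness moves too.

My beams may tighten as they shrink and slacken somewhat in medium. That explanation is untested, but the behaviour of the narrow design is known: immersion alone makes it about six times less stiff, while warming and two days in medium add little. With dry values, I'd place the cells' turning threshold too high.

Could I calculate instead? Then I'd place it too low, because even wet beams are three to eight times stiffer than models without prestress predict. Nor can I trust those models to scale one measurement to the other widths.

So I'll print all three designs near the substrate edge, mount it at 90°, and push each sideways at midspan by AFM in liquid. I need a calibrated tipless cantilever within threefold of each beam's wet stiffness, starting near 0.002 N/m. After confirming the values in warm medium, I'll label each design with its own wet measurement.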